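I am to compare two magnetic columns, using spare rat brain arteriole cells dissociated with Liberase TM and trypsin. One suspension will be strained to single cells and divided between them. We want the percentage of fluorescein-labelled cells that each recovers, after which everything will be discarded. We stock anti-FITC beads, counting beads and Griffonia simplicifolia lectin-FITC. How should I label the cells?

Clogging by vessel fragments is the obvious worry, but straining takes care of that.

The lectin gives me more pause, since it would be a lone marker used away from its familiar tissue, where unexpected cells can pick it up. A genetic label for touch-sensing Merkel cells in skin, for instance, can mark mostly other cells in the mouth. Likewise, this mouse endothelial stain can bind smooth muscle instead in rat arteriole digests. Labs disagree, so anyone naming the cells should check against CD31.

But that error needs a claim about identity, and I'm making none. Both columns receive the same labelled mixture, whatever it contains. I'll stain with the lectin, add anti-FITC beads, and split the sample equally. For each column I'll divide the FITC-positive cells eluted by the number loaded.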